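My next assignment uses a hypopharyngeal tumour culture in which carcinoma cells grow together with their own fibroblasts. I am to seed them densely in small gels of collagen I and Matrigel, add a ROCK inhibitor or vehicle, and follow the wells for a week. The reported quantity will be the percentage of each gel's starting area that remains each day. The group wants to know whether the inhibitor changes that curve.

Dense head and neck cells, resident fibroblasts and a little collagen-rich gel are the ingredients for contraction and breakdown at about five days. If I were measuring a week of invasion, that would wreck the experiment, and I would switch to pure Matrigel fed with half endothelial medium and half fibroblast-conditioned medium.

Here, though, the number I report is the area of the gel itself. Shrinkage is my signal, and a matrix that stayed unchanged would give the inhibitor nothing to prevent.

So I will cast all gels from one collagen mixture, keep volumes and cell numbers equal, and include cell-free gels to show any change that happens without cells. I will photograph each whole gel at the start and daily afterwards, divide its area by its starting area, and multiply by 100. I will record when any gel tears, and run viability wells alongside so that cell death is not read as weaker pulling. Then I will compare the inhibitor and vehicle curves. The collagen stays in, as planned.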